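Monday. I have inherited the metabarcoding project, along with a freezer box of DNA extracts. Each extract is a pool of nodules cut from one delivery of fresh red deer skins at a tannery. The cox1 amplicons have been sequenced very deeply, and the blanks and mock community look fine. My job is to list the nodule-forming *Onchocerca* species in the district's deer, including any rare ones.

The tannery never receives the carcasses, and that matters more than read depth. *O. jakutensis* nodules travel with the skin, whereas *O. flexuosa* mostly stays behind in the fascia over the back muscles. I cannot sequence worms that never reached the tube.

I will label *O. flexuosa* inadequately sampled, however few reads it gets. For the district list, I need to attend skinning, pair skins with untrimmed carcasses, and search both, especially the back and thighs. I will keep nodules separate by animal and surface, then identify them by morphology and sequence.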